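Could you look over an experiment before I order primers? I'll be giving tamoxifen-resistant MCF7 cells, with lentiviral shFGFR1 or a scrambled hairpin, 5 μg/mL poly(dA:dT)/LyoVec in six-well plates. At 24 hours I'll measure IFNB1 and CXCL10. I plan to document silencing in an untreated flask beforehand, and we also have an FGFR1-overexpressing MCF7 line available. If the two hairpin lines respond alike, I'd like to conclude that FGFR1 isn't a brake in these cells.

That conclusion would treat your stimulated cells as FGFR1-depleted when their transcript may be back at control levels. In this resistant MCF7 background, your dose and timing completely restore hairpin-silenced FGFR1 mRNA. Scrambled cells give no hint of it, because their FGFR1 stays the same.

Order FGFR1 primers too. Set up mock and stimulated wells of both lines, and run FGFR1 on the very cDNA you use for IFNB1 and CXCL10. After reference-gene normalization, compare shFGFR1 with scrambled in the mock pair, then in the stimulated pair. The second comparison tells you whether you still have a knockdown at harvest.

If that gap closes, collect protein at intervals through the day, with a LyoVec-only group alongside. It's unproven that the protein recovers soon enough to mask anything. If it does return, I'd try an acute inhibitor or a knockout first.

Your overexpressing line tests whether extra FGFR1 can suppress the response, which won't settle a negative knockdown. If the hairpin lines respond alike and FGFR1 has rebounded, write “inconclusive” and keep the question open.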